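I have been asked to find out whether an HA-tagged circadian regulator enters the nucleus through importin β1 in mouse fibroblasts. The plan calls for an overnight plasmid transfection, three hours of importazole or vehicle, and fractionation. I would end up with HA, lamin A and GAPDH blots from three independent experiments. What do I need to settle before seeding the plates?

I am tempted to look for signal moving from nucleus to cytosol, but that assumes the amount of protein holds steady. In transiently transfected human cells, importazole can weaken both bands, for reasons nobody has established. Labs differ on this, so in my mouse cells it is a risk to check. Ignoring it could make me exaggerate a defect or throw away a good experiment.

I need parallel plates expressing a non-nuclear HA protein. Since it might behave differently from my regulator, I will measure both in whole lysate against a total-protein stain. I will count live cells too.

If totals hold and fractions are clean, a nuclear fall with a cytosolic rise means redistribution. If my regulator's total climbs or departs from the control's, I will normalize to its own total and confirm by microscopy.

If the totals sink together, I will divide the share of HA/lamin A signal remaining after treatment by the share of HA/GAPDH signal remaining. I will report impaired import only if that number is consistently below one and the control lacks a comparable nuclear drop.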